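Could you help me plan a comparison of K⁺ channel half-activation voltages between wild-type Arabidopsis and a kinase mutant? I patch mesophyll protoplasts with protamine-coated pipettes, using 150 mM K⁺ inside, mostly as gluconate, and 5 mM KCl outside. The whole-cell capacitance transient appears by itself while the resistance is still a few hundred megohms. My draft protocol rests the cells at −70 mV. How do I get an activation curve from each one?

Change that holding command to 0 mV first. Your cells open before forming a gigaseal, and in that state sustained negative voltage often makes inward current grow until the cell is lost, leaving you no complete curve.

1. Set 0 mV before contact. Wait for the current to decline and stabilize, usually within ten minutes.
2. Check input resistance and access with small steps, since poor seals pass little current here.
3. Apply one-second commands from +120 to −160 mV in 20 mV steps, each followed by a 30 ms ramp from +70 to −70 mV. Brief negative pulses are tolerated, but return to 0 mV for 20–30 seconds between sweeps.
4. Skip leak subtraction, because channels are open at this hold. Confirm that each ramp is linear, and divide its slope by membrane area to get G.
5. Correct step voltages for the junction potential and fit G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]), with background G_b, plateau G_max and gating charge z. Compare V½ between genotypes.

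The holding advice rests on one laboratory's experience, so watch drift and survival in both lines.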